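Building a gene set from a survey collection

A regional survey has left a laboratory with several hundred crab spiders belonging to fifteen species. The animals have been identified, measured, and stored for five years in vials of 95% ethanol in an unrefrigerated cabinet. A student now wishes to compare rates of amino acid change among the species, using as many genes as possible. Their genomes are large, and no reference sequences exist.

Most people would begin by shotgun sequencing DNA, spending most of their reads outside coding regions. The better first attempt is RNA, which can survive such storage, probably because ethanol dehydrates the tissue. Even broken transcripts assemble when their fragments overlap. Retain vouchers, blot and cryogenically grind whole spiders, extract with TRIzol and glycogen, and sequence amplified cDNA from the best preparations. Good extracts can recover about nine-tenths of BUSCO genes and thousands of shared single-copy orthologs. That estimate may include partial genes, so check completeness on a few specimens before processing the collection.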